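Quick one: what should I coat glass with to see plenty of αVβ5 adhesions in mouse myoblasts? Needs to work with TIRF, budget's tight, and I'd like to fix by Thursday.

For large αVβ5 networks by Thursday, use fibrillar collagen I. Serum-grown C2C12 cells can form them on it in one to three days, versus around ten on vitronectin. Timing may vary, so try both if possible.

Neutralize rat-tail collagen (3 to 4 mg/ml) to pH 7.4 on ice, spread very thinly on cold, clean #1.5 glass for TIRF, and set for 30 minutes at 37 °C. If focal adhesions will do, use cheap truncated recombinant human vitronectin (5 µg/ml in PBS, one hour, room temperature) or, less reproducibly, neat FBS (one to two hours, 37 °C). Keep coatings wet. Skip fibronectin, which favours α5β1.

Plate by Tuesday in 10% serum, aiming for 50% confluence at fixation (4% paraformaldehyde, 10 to 15 minutes). Check that your β5 antibody recognizes mouse, or identify networks with αV plus stonin1.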